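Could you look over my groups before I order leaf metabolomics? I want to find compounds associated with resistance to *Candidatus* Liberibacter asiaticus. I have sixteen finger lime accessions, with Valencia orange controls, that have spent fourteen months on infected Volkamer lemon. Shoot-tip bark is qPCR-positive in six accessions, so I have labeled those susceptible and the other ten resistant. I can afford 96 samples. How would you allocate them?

The usual design compares qPCR-positive with qPCR-negative accessions, but using bark could put resistant plants in both groups. Infected rootstocks probably feed bacteria upward, and dead cells amplify too. Even tips can read strongly positive without leaf infection or transmission.

Freeze your metabolomics samples now, then settle the labels, treating Valencia identically.

1. Confirm that every rootstock is infected, using Ct 34 or below initially.
2. Test midribs and flush repeatedly, ideally across two years.
3. Graft two 3–5 cm apical budwood pieces per plant onto healthy sweet orange. Tip-prune at three months and test recipient leaves at 12 and 24 months.
4. Finally, cut scions to 5 cm above the union and test the new leaves 30 days later.

Reproducibly infected leaves or Valencia-like transmission define your susceptible group. Negative leaves, regrowth and recipients define the apparently resistant group, provided Valencia turns positive. Low-level infection remains possible, so keep monitoring.

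Then balance your samples between groups, omitting unresolved accessions. You may find that you have no susceptible finger limes to compare.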